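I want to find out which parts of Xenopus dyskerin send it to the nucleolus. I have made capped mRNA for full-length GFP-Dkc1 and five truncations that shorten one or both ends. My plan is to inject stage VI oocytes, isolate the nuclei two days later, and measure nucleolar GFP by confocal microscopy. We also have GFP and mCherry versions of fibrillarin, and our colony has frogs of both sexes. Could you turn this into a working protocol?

Do the mapping in embryos, starting with full-length Dkc1. Tagged dyskerin enters the oocyte nucleus without detectably accumulating in nucleoli, so your truncations would have no signal to lose. Oocyte nucleoli are already built, and their dyskerin sites are probably filled by protein that rarely leaves. In embryos, where dividing cells keep making new complexes, dyskerin does accumulate. The evidence is limited and the explanation is untested, so inject a few oocytes alongside if you want to check the difference.

1. Inject 100–500 pg of full-length mRNA at the one- or two-cell stage. This is a general starting range, so titrate to the lowest clearly visible dose. Include mCherry-fibrillarin as a marker and positive control.

2. Image about a day later, after gastrulation, when nucleoli have formed.

3. In unwashed nuclei, subtract background and divide nucleolar intensity by nucleoplasmic intensity. A ratio near or below one means no enrichment. Continue only when the full-length fusion is clearly above one.

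4. Check that your five truncations spare the partner-binding sites, then measure them under the same conditions. Confirm that each still reaches the nucleus.

5. Mutate partner-binding sites in separate constructs from those lacking disordered regions. If one construct damages both, you cannot tell which change mattered.

6. For any mutant that loses enrichment, fuse a red-tagged version to an anti-GFP nanobody and coexpress it with GFP-fibrillarin. Recruitment shows that the mutant can still enter the compartment, which points to a loss of binding.

If your comparison oocytes show nucleolar fibrillarin but diffuse dyskerin, do not spend weeks changing tags or raising the dose. Extra mRNA is unlikely to help when the sites are occupied, and the same construct localizing in embryos will tell you that the tag is acceptable.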